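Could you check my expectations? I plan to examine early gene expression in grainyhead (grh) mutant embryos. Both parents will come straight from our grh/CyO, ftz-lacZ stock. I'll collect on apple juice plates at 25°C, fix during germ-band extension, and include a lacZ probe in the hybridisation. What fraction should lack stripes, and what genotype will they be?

You're trusting a stock's built-in marker to work in a mutant, and the state of the material can quietly change a familiar readout. Cultured cells harbouring Mycoplasma, for example, can give sharp RNA bands after chemotherapy where clean cells give a smear.

With grh, the difficulties arise in germline clones. The usual 2R ovoD chromosome is lethal over grh, probably through an insertion there, which forces GFP sorting, and ftz-lacZ may then go undetected in embryos lacking maternal Grh. Your cross involves no ovoD, and your heterozygous mothers supply Grh to every egg. Every balancer embryo also has a working zygotic copy.

Expect about a quarter of correctly staged embryos to lack stripes. Score those as grh homozygotes in the ordinary way, and compare them with their striped siblings.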